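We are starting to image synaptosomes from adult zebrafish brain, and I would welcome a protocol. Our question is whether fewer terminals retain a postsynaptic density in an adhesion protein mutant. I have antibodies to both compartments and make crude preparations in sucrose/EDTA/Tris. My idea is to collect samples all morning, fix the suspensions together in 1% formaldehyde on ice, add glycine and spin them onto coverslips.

Replace the formaldehyde with 2.5 mM EGS, ethylene glycol bis(succinimidyl succinate), for 10 minutes. Even your gentle formaldehyde treatment can clump free synaptosomes, giving a bare terminal someone else's postsynaptic density and obscuring the loss you are looking for.

Tris would use up the EGS, so make your final resuspension in ice-cold PBS and pass it through a 27-gauge needle once. Freshly dissolve EGS at 45.6 mg/mL in dry DMSO and dilute it 1:40 into the sample. End fixation with 50 mM glycine, pH 7.0, for half an hour at 4°C. Then simply rest the suspension on polylysine coverslips for an hour. Opposite charges hold the particles firmly enough for staining.

Fix each preparation as soon as it is ready and skip unnecessary spins, because terminals aggregate without any fixative too. For each genotype, carry a mixture of two separately dyed portions through the procedure. Particles showing both dyes warn you of false pairs.

The evidence is qualitative and from mice, so test your antibodies after EGS and compare brightfield dispersion with unfixed fish material at matching density.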